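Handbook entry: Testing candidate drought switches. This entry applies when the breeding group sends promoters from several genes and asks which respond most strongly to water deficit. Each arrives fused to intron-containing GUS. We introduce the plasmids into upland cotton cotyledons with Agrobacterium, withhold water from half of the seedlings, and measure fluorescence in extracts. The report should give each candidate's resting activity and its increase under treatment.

1. Put every construct into EHA105. This decision matters most, because infection can activate a stress promoter in watered controls and shrink its apparent drought response. LBA4404 offers roughly four times the signal but provokes more wound-responsive transcription, so it is the starting choice when detection is the main obstacle. GV3101, familiar from tobacco work, gives only about a tenth of the LBA4404 signal and may leave resting activity unmeasurable.

2. Resuspend to OD600 0.8–1.0 in half-strength MS, pH 5.8, containing 3% sucrose and 165 µM acetosyringone. Measure the acetosyringone carefully, since much more or less can lower expression.

3. Degas briefly, add 0.01% Tween 20, and inoculate all seedlings alike. Tween improves expression with little added stress. Reserve 0.03–0.05% Silwet L-77 for inadequate signal, because it strongly increases the wound response too.

4. Pilot a strong candidate and the weakest at three, four and five days. Harvest when the weak one stands clearest above background in healthy tissue. Evidence for the strain ratios is limited, so include LBA4404 here if detection looks doubtful.

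5. Assay at least three seedlings per construct and treatment. Pieces of one cotyledon share an inoculation and count only as technical replicates. Calculate 4-MU per minute per milligram of protein, then subtract the matching promoterless EHA105 control. Retain the GUS intron, which prevents bacteria from contributing enzyme.

6. Run qRT-PCR on inoculated and untreated seedlings, both watered, to see how much stress delivery causes. Take ΔCt as Ct(GhWRKY40) minus Ct(GhUBQ7), and ΔΔCt as inoculated minus untreated ΔCt. Induction is 2^(−ΔΔCt). If an important difference involves W-boxes or other defense motifs, repeat it under gentler conditions before attributing it to drought.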